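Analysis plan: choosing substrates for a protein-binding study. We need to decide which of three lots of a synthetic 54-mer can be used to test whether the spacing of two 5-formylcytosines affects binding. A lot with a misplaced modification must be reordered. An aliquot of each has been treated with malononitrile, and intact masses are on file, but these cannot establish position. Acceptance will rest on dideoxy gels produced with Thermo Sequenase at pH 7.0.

Lot decisions require legible ladders around both adducts, so all reactions will favour G incorporation. The adduct's reputation for reading as T suggests supplementing dATP. However, this enzyme inserts both A and G there and pauses after A. The resulting bands cross all lanes and could lead us to reject good material or assign the wrong spacing.

Reaction conditions. Final concentrations will be 37.5 µM for dATP, 150 µM for dGTP and 75 µM for both dCTP and dTTP. This should reduce A insertion from about three fifths at equal concentrations to under a third, an estimate borrowed from KlenTaq that does not measure stalling. Each 10 µL reaction will hold 4 pmol template, 3 pmol primer and 2 U polymerase and spend two hours at 60 °C.

Lanes. Each lot will have one terminator-free lane and separate lanes for ddATP (1.125 µM), ddGTP (4.5 µM), ddCTP (2.25 µM) and ddTTP (3 µM). Since ddGTP termination can make an adduct resemble ordinary C, another lane will use 3,7-dideaza-ddATP (112.5 µM), custom synthesised if necessary. Its selectivity depends on protonation, so the pH will remain 7.0.

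Quality checks. We will first compare stalled and full-length material without terminator. Strong pausing will trigger stepwise reductions in dATP:dGTP, preserving each canonical ddNTP:dNTP ratio and watching for stops caused by scarce dATP. Stalled products may be sent for mass spectrometry to identify the added base. Analogue bands at template T will trigger a repeat with less analogue.

Decision rule. A lot passes when strong analogue bands exceed terminator-free background at both intended positions and nowhere else. Obscured positions count as unresolved and will be repeated before anything is reordered.

Limits. Experience extends to only a few short synthetic templates, and we will not infer percentage modification from band strength. These conditions will not be carried into PCR, genomic samples or C-to-T conversion assays.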